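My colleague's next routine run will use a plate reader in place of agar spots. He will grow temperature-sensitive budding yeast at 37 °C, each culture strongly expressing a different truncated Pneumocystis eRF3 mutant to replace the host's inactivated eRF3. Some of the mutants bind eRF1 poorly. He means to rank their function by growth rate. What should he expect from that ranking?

He should add cultures depleted of resident eRF3, verified by blot, at both 37 °C and normal temperature. Whatever the readout, weak binders can rank too low in his present host, perhaps because disabled eRF3 competes for eRF1 or because they are heat-sensitive themselves. With slender evidence and differing results across labs, he must see whether his do. Should the protein self-assemble, fast growers need checking too, as resident protein can mask their defects. He should flag mutants rescued only by cooling as heat-sensitive and rank by the depleted cultures at 37 °C.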